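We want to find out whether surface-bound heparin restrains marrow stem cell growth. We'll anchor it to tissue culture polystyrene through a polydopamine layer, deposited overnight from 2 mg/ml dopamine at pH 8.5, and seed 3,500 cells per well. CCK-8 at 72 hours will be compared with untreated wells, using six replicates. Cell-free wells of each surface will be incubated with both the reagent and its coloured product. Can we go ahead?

Interference with the dye is the usual concern, and your cell-free wells are already set up to reveal it.

Look instead at the anchor, which is present in the test wells and missing from the controls. A layer used simply as glue is still a surface that cells may touch. It can alter their division as well as their attachment, and whatever it does gets credited to the molecule fixed on top.

Here the anchor could push the result in exactly the direction you hope for. Heparin might do nothing, and you would still report that it inhibits growth.

On plastic that already suits cells, polydopamine by itself can raise the signal during the first 12 hours or so, then depress it over 24–72 hours. The cells are individually just as active, but fewer accumulate. Adding free polydopamine to the medium won't control for this, because the effect needs contact with the coating. Its mechanism is unresolved and results differ among labs, so measure it in your own plates.

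Before starting, add a polydopamine-only group, taken through the same anchoring steps without heparin. Read all three surfaces at 8, 24, 48 and 72 hours, with DNA measurements for cell number and EdU for division. Attribute growth restraint to heparin only if its wells show less division and fewer cells than the polydopamine-only wells.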